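Faint wild type, strong mutant, faint rescued strain: three spots on an antibody blot seem to prove that DNA:RNA hybrids accumulate. But the antibody also detects double-stranded RNA, which can follow the same pattern. Generally, when a detector responds to two things that rise together, agreement with expectation cannot tell you how much each contributes.

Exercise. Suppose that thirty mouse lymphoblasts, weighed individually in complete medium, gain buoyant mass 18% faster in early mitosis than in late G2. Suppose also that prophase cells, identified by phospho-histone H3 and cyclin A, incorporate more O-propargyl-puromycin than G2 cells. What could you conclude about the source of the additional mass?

Solution. The source remains undetermined. The balance is the antibody, macromolecules are the hybrids, and solutes gained in mitotic swelling, possibly ions, are the second thing detected. The labelling reassures just as the rescued strain does, but crediting all 18% to synthesis may overstate it.

Swelling can generate this excess even when translation rises. As with digesting away the interfering RNA, remove the rival and measure again. Use EIPA, initially 10 µM from one to four hours before mitosis, verifying suppressed swelling and preserved G2 growth. Repeat the labelling too. A lost excess with unchanged translation is swelling-associated, whereas a fall in both leaves the question open.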